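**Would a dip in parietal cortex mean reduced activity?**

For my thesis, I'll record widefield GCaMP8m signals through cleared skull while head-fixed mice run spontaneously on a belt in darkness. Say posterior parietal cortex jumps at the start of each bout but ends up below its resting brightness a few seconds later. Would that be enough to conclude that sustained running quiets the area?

**Best answer**

No. Calcium-insensitive GFP also jumps and then slowly dims when mice run under those conditions. Swapping the skull for glass mostly removes the jump, but the dip you care about stays.

Image two or three GFP-only mice with matching surgery, expression, optics and running. Apply exactly the same processing, then overlay the parietal onset averages. If your GCaMP dip is clearly deeper than theirs, report a fall in calcium. If the dips are similar, leave the quieting claim out of your thesis unless another method, such as electrode recording, supports it.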